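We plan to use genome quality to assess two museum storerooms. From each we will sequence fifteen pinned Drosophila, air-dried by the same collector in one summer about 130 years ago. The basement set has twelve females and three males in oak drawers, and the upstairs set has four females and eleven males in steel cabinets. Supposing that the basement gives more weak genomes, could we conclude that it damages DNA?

Specimen age would be the usual objection, but yours all date from one summer. What concerns me is that the groups differed in body size before they entered either room. Larger bodies may decay further before they finish drying, and that early injury would later be indistinguishable from poor storage.

Your basement set is rich in females, the heavier sex, so you could condemn a perfectly good room.

More tissue is no assurance of quality in these flies. Weak genomes can be concentrated in females even under shared storage, while 1 mg males sequence well. The explanation is tentative and laboratories disagree on the effect, so look for it in your own data. Confirm sex from X-to-autosome depth, about 1 in females and 0.5 in males, then compare the sexes' autosomal coverage within each room. Compare rooms only within a sex, adding basement males if you can. Suspect the basement only if its disadvantage survives that comparison.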